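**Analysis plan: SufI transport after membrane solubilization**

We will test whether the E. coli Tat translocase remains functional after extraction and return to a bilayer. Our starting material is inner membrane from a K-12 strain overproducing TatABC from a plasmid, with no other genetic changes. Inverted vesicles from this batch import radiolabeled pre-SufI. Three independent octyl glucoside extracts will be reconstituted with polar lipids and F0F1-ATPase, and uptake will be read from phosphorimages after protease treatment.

**Primary comparison.** Each reconstitution will be split and fused with liposomes containing either dioleoylglycerol plus purified E. coli MPIase or dioleoylglycerol alone. MPIase is a glycolipid needed for transport, and it carries over poorly even from active membranes, probably because of its hydrophilic glycan. Testing only unsupplemented extract could wrongly suggest that solubilization destroyed the translocase.

**Preparation.** We will sonicate 13 mg of E. coli polar lipids (20 mg/mL) in 50 mM HEPES-KOH, pH 7.5, and 1 mM dithiothreitol, then dissolve them in 5% octyl glucoside on ice for 15 minutes. After a 30-minute stir with 200 mg of Bio-Beads SM-2 at 4°C, we will add 1 µM F0F1 and graded amounts of extract. Mixing will continue in the cold for at least three hours before bead removal and centrifugation (170,000 × g, one hour).

**Supplementation.** Donor content equals the target divided by the donor's share of phospholipid. A 5% target and a 4:1 proteoliposome-to-donor mixture therefore require 25% of each additive. Mixtures will undergo three freeze-thaw-sonication cycles and extrusion at 0.4 µm.

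**Assay.** Reactions containing precursor, 1 mM ATP, 1 mM MgSO4 and a regenerating system will run for 45 minutes at 37°C. They will then receive 0.5 mg/mL proteinase K for 20 minutes at 25°C, followed by trichloroacetic acid.

**Outcome.** We will calculate the transported fraction as (protected signal ÷ fraction of reaction loaded) ÷ (input signal ÷ fraction of input loaded). Protected signal will include both precursor and mature bands, because leader peptidase may be too dilute to cleave imported protein.

**Acceptance.** Protection must exceed the dioleoylglycerol-only arm, require TatABC and F0F1, and disappear with protonophore, detergent during digestion, or twin-lysine precursor. Cosedimentation will not qualify as transport.

**Limits.** We anticipate low activity, broadly like that of inverted vesicles. The supporting work comes from a single laboratory, and 5% is a working dose that has not been shown to be optimal.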